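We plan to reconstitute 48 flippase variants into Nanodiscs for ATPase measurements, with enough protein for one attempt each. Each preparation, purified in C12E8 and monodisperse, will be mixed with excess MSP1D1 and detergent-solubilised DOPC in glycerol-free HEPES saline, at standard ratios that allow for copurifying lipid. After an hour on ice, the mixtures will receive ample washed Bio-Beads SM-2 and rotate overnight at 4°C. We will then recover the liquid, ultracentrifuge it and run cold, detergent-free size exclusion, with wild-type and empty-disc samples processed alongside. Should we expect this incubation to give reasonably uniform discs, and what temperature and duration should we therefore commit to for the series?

We will judge these discs by a size-exclusion peak, which reports hydrodynamic size, and then by ATP hydrolysis. A flippase still sitting in a mixed micelle could give both a plausible peak and activity, so we first ask whether the detergent really leaves in the cold.

C12E8 has a low critical micelle concentration, around 0.1 mM, which makes dialysis slow. Bio-Beads, however, adsorb it efficiently. Cooling slows that uptake severalfold, but we have ample beads, continuous mixing and a whole night for a process that normally takes hours. We then run a detergent-free column, where protein that never acquired a scaffold should tend to aggregate and leave the disc peak. Surviving micelles are an unlikely explanation for a clean result.

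Next we ask whether the lipid can assemble at 4°C. Gel-phase lipid would be a problem, and with DMPC or DPPC we would need to warm the mixture. DOPC melts at about −17°C, so it stays fluid throughout. We have also left out glycerol, which can interfere with assembly, and allowed for copurifying lipid, which could otherwise push us towards oversized particles.

Could a good-looking peak be mostly empty discs? Excess MSP1D1 guarantees some, but it also favours one flippase per disc. Loaded discs should elute earlier because of the large cytoplasmic domains, and our empty-disc sample shows where the others run. Conversely, a missing peak could mean protein lost to the beads or to aggregation. Starting monodisperse, with lipid and scaffold present before the beads arrive, limits that risk. Warming would speed detergent removal that already has enough time, while exposing the least stable variants to unfolding that we might misread as a catalytic defect.

We should therefore expect reasonably uniform discs, with little risk arising from this incubation. We go ahead as planned, with an hour on ice followed by overnight rotation at 4°C, about 16 hours, for the whole series.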